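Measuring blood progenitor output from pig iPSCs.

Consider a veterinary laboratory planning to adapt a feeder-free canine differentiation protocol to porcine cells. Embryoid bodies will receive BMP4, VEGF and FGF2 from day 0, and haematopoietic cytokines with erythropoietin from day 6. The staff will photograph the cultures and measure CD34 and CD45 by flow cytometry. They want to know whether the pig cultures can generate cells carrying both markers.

A negative stain is informative only if the sample was taken when the cells could have been present. In the canine version of this protocol, double-positive cells occur chiefly on days 6–7 and are undetectable by day 9. Round cells go on accumulating to day 18, becoming nearly all erythroid. A culture stained when it looks most productive can thus be wrongly judged a failure.

A short wave of primitive-type progenitors is the likely explanation, but it is untested, and the day 6 medium could instead be responsible. Early sampling is appropriate in either case.

For pigs, the canine window is a possibility to check. Schedule the main harvest for day 7, with replicate wells for every day from 5 to 9 and any later date under consideration. Collect both floating and adherent cells. Stain with porcine-reactive antibodies, a viability dye and isotype controls, and report viable double positives per well.

If every sample sits at background, examine staining and CD34 induction. Otherwise, adopt the peak day for subsequent porcine harvests.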